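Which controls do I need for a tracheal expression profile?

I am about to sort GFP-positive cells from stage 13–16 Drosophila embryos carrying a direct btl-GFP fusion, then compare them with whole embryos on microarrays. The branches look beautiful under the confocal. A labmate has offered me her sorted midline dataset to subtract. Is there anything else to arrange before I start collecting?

You probably need a different label. The btl enhancer is also active in amnioserosa, lateral ectoderm and endoderm, all of which her dataset leaves uncorrected. Expect a mixture, with trachealess up only around twofold. Try another enhancer, or gate on two colours that coincide only in trachea. Constructs may differ, so check whichever you use by imaging entire stage 13–16 embryos at high gain. Then run qPCR on a pilot sort against whole embryos, covering every glowing tissue. Reject the label if unwanted markers climb as much as tracheal ones.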